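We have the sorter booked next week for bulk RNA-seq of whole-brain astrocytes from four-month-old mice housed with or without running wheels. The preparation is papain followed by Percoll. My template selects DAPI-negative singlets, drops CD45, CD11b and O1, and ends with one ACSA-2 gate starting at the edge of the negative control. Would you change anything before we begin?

I would split that final gate. Its ACSA-2-intermediate portion brings along endothelial and neuronal RNA, which your other gates miss. Even with few surviving neurons, nucleus-free debris can look alive by DAPI.

Backgate the intermediate and bright events onto forward and side scatter, and let their different positions guide your cutoff. This week, test bright-only, all-positive and unsorted samples by qPCR for Aqp4, Snap25 and Pecam1, since the amount of carryover needs measuring locally. The last two should be very low in bright cells. Then collect just those cells, treating runners and controls alike.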